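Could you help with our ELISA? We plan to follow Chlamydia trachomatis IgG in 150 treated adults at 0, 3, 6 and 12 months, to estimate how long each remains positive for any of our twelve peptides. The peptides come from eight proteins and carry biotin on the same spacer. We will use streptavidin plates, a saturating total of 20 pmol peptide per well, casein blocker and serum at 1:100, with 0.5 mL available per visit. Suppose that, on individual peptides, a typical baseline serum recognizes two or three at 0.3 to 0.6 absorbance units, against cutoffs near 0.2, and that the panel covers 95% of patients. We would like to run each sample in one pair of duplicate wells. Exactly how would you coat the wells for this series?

One pair of wells would mean mixing all twelve peptides, so let's see what that costs. Their shared biotin and spacer should give roughly equal loading, but the surface is saturated, leaving each 20/12, or about 1.7 pmol.

If signal follows peptide density, a typical baseline serum would give between 2 × 0.3/12 = 0.05 and 3 × 0.6/12 = 0.15. Both are below 0.2, and we cannot expect the cutoff to fall twelvefold, because the serum, streptavidin and total peptide are unchanged.

Could 1.7 pmol still be plenty? Assuming 100 µL per well, it is equivalent to 17 nM, against 200 nM for a single peptide. With an assumed dissociation constant of 1 nM, antibody capture barely changes, from 200/201 to 17/18. At 100 nM, it drops from 200/300 to 17/117, or from 67% to 15%. Wider spacing could also weaken two-armed binding. We don't know the affinities, so we cannot count on the pool working.

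There is little margin to lose, since baseline signals are only 0.3/0.2 = 1.5 to 0.6/0.2 = 3 times the cutoff and will probably decline. Pooling could make people appear negative early, biasing the very duration we want. Even pools of three carry that risk, though results for small mixtures differ between labs, and adding more peptide cannot help a saturated plate. The 95% coverage need not survive pooling either.

Serum does not force us to pool, as 24 wells at 1 µL each use 24 of our 500 µL. The real cost is 150 × 4 × 24 = 14,400 wells, or 14,400/96 = 150 plates before controls.

We should give up the single pair and coat one peptide per well at 20 pmol, in duplicate, calling a visit positive if any peptide exceeds its own cutoff. I am fairly confident this will preserve weak positives that a pool would lose. We should run each person's four visits together for each peptide, so plate variation cannot mimic waning.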